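A bead on a spinning molecular motor, dear colleague, may draw a neat ring under the microscope or just a smudge. Keep only the rings, and you discard many real rotors. You may also favour slow ones, and so blame the enzyme for sluggishness that your selection introduced.

Likewise, when gut bacteria are captured with a sugar-binding protein, rejecting species undetected before capture removes rare true binders. The protein then seems to recognise fewer species than it does. In both cases, a property of the filter gets credited to the specimen.

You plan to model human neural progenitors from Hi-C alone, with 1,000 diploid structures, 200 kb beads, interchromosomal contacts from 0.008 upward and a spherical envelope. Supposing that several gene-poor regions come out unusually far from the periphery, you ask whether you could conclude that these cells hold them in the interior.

You too would be admitting only the clearest evidence, which can bias whatever is built from it. Your smudges and scarce species are the seldom-seen contacts, whose sheer number positions chromosomes. Leaving them out distorts radial profiles in simulated fibroblasts, and probably in your cells. I can't predict which way a given region would move, but your discovery could be an artefact.

Before interpreting it, extend the interchromosomal cutoff from 0.008 to about 0.002. Contacts present in a mere handful of structures are collectively indispensable. See whether those regions move more between cutoffs than between independent runs, and call them interior only if FISH confirms it.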